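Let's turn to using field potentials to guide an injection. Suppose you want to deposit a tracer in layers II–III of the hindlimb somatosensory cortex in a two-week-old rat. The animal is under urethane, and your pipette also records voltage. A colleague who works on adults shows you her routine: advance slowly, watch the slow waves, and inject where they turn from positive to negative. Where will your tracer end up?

It will probably land in layer IV or V, some 350–500 µm deeper than you intended. Why? The turning point is set by the balance of currents. Your colleague's adults have strong middle-layer sinks, which put the reversal near 400 µm and the biggest negative wave in layer V. Your pup has much the same layer thicknesses, but those sinks haven't matured. Layer VI dominates and carries the biggest negative wave, while the sign drifts over at around 750–900 µm. Notice that allowing for a smaller brain would have you expecting a shallower reversal, which is exactly the wrong direction.

So steer by distance from the pia. Layer II is roughly 200 µm down, and you should see positive waves there. Then check the deposit in sections, dividing measured depth by the square root of the ratio of processed to original section area.

If you want an electrical guide, calibrate one first. Profile several pups of that age against a distant reference, locate the 0.5–3 Hz power minimum, confirm the sign change and match it to histology. These numbers come from few animals, and you must remeasure if you change area or anaesthetic.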